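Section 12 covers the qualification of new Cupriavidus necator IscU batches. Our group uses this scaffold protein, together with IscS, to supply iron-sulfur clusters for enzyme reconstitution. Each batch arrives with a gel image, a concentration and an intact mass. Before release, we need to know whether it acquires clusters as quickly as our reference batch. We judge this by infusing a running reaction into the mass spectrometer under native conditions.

1. Exchange IscS and both IscU batches into deoxygenated 200 mM ammonium formate, pH 8.0, below 2 ppm oxygen. Do not use the instrument's everyday ammonium acetate. It inhibits assembly even when spectra look perfect, and a limited sulfur supply could make a poor batch resemble a good one.

2. Deplete both batches of zinc to the same degree, because zinc blocks iron binding.

3. Prepare 10 µM IscU with 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT. When ready to measure, initiate with 0.2 µM IscS. Extra enzyme produces +32 Da sulfur adducts that obscure the product, while IscU above about 15 µM can block some nebulizers.

4. Before any infusion, monitor this mixture anaerobically at 456 nm beside a matching one in 50 mM Tris, 150 mM NaCl, pH 8.0. This step is mandatory because formate is itself partly inhibitory, and the extent may vary between species.

5. Convert the readings using ε = A/(IscU concentration × path length). Divide the initial slope in formate by that in Tris to estimate the activity retained. Confirm that the batches compare similarly in both media, since otherwise the buffer may be deciding which passes.

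6. Start a fresh formate reaction, infuse it at once and log the dead time so that the time axes align. Collect for 25–30 minutes. Plot cluster-bound IscU over total IscU signal and overlay the optical trace to check that the spray reflects the solution.

7. Verify the product. A [2Fe-2S] cluster adds roughly 174–176 Da and moves about 2 Da further with iron-57, or 4 Da with sulfur-34 cysteine. Sulfur adducts do not count, because they also arise without iron.

8. Record the rate relative to the reference batch in formate, with the optical ratio beside it, so that nobody mistakes it for a cellular rate.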